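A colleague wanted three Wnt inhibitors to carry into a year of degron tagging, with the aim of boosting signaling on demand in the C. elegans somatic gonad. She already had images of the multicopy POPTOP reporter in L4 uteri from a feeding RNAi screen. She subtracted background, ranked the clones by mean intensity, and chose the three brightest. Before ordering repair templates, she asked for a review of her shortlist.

The order should wait, because this ranking could select genes whose removal weakens signaling. Wnt targets normally turn on when the nuclear POP-1/SYS-1 ratio falls, partly through POP-1 export driven by LIT-1. In the L4 gonad, however, POPTOP can rise along with nuclear POP-1, and losing the activator LIT-1 brightens it two- to threefold. She should rebuild the shortlist as follows.

1. Calibrate with sys-1 RNAi, which should dim the signal about tenfold, and a temperature-sensitive lit-1 mutant shifted for the last day. Reports from other labs are mixed, so confirm that the mutant brightens here.
2. Divide background-subtracted intensities by those of matched controls, and set thresholds from control variation. Label hits only as raising or lowering the reporter.
3. Retest bright hits with a pop-1 or sys-1 fragment in the same RNAi vector. The increase should vanish, although this does not show that endogenous targets behave similarly.
4. Image GFP::POP-1 and LIT-1::GFP in the uterus, since whole-worm blots can miss local changes. More nuclear POP-1 with less LIT-1 suggests impaired export.
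5. Count seam cells, normally 16 per side. Fewer suggests the unsignaled fate, while lost POP-1 repression gives about 35–45. Treat mothers, weakening the RNAi for essential genes, because feeding from hatching can miss the phenotype.
6. Divide posterior by anterior nuclear GFP::POP-1 in seam sisters. Expect about 0.75 normally and values near 1 when asymmetry is lost.
7. Classify genes by localization and fate together, leaving uncorroborated hits unclassified.

Steps 4 and 5 matter most for her purchase. A bright hit with excess nuclear POP-1 and too few seam cells probably restrains POP-1 and may promote signaling, so degrading it could defeat her purpose. Even that call is provisional, since seam cells speak only indirectly for the gonad and the link between POP-1 and brightness is correlative.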